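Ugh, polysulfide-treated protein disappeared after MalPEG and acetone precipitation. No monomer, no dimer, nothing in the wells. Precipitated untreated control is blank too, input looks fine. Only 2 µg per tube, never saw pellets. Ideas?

You most likely lost the protein during precipitation, since the untreated control vanished too. A 2 µg pellet is usually invisible and easily pipetted away, and dilute protein precipitates poorly in acetone when salt is low.

The easiest fix is to skip that step. Remove excess polysulfide with a small spin desalting column, label in 15 to 20 µL, add non-reducing sample buffer, and load it all without boiling. Free MalPEG can distort lanes, so try 0.5 to 1 mM.

If you must precipitate, use low-binding tubes, make sure the sample contains about 50 to 100 mM NaCl, and add four volumes of cold acetone. Leave it for an hour at −20 °C, then spin at 16,000 g for 15 minutes with the hinge outward so you know where the pellet is. Pipette from the opposite side, leaving a few microliters. Air-dry only briefly, because overdried protein resists dissolving, and rinse the hinge wall thoroughly with SDS sample buffer.

Test recovery on untreated protein first, running input, pellet and dried-down supernatant side by side. Protein in the supernatant means it never pelleted or was dislodged, while two blank lanes suggest it is stuck to the tube. If recovery stays poor, scale up to 10 to 20 µg.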